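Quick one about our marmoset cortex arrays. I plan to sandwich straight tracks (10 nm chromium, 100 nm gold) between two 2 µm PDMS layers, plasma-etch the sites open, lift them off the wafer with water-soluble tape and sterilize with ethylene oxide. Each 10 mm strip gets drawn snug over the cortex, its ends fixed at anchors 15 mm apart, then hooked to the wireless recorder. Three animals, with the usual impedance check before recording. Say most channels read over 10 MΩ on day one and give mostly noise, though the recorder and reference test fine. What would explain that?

Let's follow a strip from wafer to cortex. Over 10 MΩ with a good recorder and reference means either blocked sites or broken tracks.

We could block the sites during processing. Oxygen plasma alone turns PDMS into a glassy skin, so we need a fluorine-containing etch that reaches the gold. An incomplete etch could give these readings, but it would show in saline before implantation, and nothing here points to it. Tape residue should dissolve or hydrate and pass ions. Ethylene oxide soaks into PDMS and needs airing out, but it doesn't insulate gold.

Could we crack the tracks by bending them during tape transfer or surgery? The metal lies midway between equal layers, at the neutral plane. Even at a 1 mm radius, the outer PDMS sees only about 0.2% strain, and the gold far less. A sharp crease might cost us a channel, but cortical curvature won't.

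Now let's draw the mounting: a 10 mm strip, with anchors 15 mm apart. That is at least 50% stretch, and more over a curved surface. The neutral plane gives no protection against tension. PDMS can stretch that far, so the strip may look fine, but chromium cracks at roughly 1% and ordinary continuous gold on soft rubber at a few percent. Specially microcracked gold can go much further, but we haven't designed for that, and our anchors hold every crack open.

So the likeliest explanation is that we pulled the tracks apart when we anchored the strip, leaving open inputs that pick up noise. Before using an animal, we should measure a sterilized strip in saline, first relaxed and then at 15 mm, expecting the impedance to jump on stretching. The fix is to make the strip longer than the curved path between anchors, with slack, or move the anchors closer. If it must stretch, we need serpentine tracks tested at that strain.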